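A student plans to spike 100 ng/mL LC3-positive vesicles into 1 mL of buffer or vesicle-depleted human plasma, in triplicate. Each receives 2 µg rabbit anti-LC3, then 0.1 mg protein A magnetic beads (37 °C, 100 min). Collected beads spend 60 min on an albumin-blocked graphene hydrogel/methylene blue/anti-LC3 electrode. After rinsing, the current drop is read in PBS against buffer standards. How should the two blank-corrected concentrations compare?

I'll start with what the beads encounter in each tube. In buffer, the only IgG is the 2 µg of rabbit anti-LC3. Protein A beads bind roughly a few to a few tens of micrograms of IgG per 0.1 mg, so they should collect most of that antibody and its attached vesicles.

Plasma worries me because removing vesicles leaves its IgG behind, at roughly 10 mg/mL, and most human IgG binds protein A well. That puts about 10,000 µg of competitor beside 2 µg of capture antibody, a 5,000-fold excess. Even if I allow the beads a generous 20 µg capacity, they collect about 0.2% of the total IgG, including only some 4 ng of anti-LC3. A vesicle carrying several antibodies gains some avidity, but I wouldn't expect that to rescue capture on a surface rapidly filled with human IgG. The anti-LC3 can bind vesicles perfectly well, yet most of those complexes will be discarded with the supernatant.

Could general fouling matter too? Plasma proteins may coat the beads or hinder binding, but the electrode is blocked, sees only collected beads, and is read in PBS after rinsing. I'd expect a modest bias from that, small beside the loss at capture. Blank correction removes background, but cannot restore vesicles that were never collected.

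So I expect the buffer spike to read near 100 ng/mL and the plasma spike to read far lower, probably near the blank or below the quantification limit. I would couple anti-LC3 covalently to beads without protein A, or prebind and crosslink it to the protein A beads, bearing in mind that spare sites will still collect human IgG. Then I would repeat the spike recovery, using standards in depleted plasma if a smaller matrix effect remains.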